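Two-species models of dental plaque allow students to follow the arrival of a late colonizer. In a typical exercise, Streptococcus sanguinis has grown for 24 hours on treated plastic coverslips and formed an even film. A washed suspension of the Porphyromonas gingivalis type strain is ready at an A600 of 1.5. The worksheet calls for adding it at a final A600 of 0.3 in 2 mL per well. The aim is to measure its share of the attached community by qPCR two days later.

Add the P. gingivalis at an A600 of 0.3, as written. Dense seeding is a concern when this organism must build a biofilm alone on bare plastic over several days. In that setting, limited observations suggest that heavy inocula can reduce or prevent biofilm formation, and 0.01 is the default. These coverslips already carry a day-old streptococcal biofilm, which P. gingivalis can join from 0.3. There is no reason to dilute it thirtyfold.

Carry out the exercise as follows.

1. Calculate the stock volume as target A600 × final volume ÷ stock A600. Each well needs 0.3 × 2 ÷ 1.5, which is 0.4 mL.
2. Combine this with 1.6 mL of the model's co-culture medium, supplied with hemin and menadione and pre-reduced for at least 48 hours.
3. Draw the spent medium off the streptococcal film and run the mixture down the wall of the well. Give a few films medium alone to serve as streptococcus-only controls.
4. Incubate anaerobically for two days, keeping to the model's usual feeding schedule.
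5. Rinse each coverslip once, gently, with PBS to remove unattached cells.
6. Recover the attached material, extract its DNA and run a species-specific qPCR for each organism against its own standards.
7. Convert the results to cell equivalents, and divide the P. gingivalis value by the sum for both species.

Expect P. gingivalis to be a small minority, on the order of a few percent. Such a share is normal for this arrangement and does not mean that colonization has failed. Crystal violet on a spare coverslip can confirm that the film survived handling, but it cannot distinguish the species. Because qPCR also detects dead cells and extracellular DNA, report the result as a DNA-based proportion.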